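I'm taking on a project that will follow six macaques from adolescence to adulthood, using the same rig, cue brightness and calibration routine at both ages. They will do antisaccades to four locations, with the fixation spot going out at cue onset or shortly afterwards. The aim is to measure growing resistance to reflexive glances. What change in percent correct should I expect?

Changes of apparatus over the years would be most people's fear, but the rig, brightness and calibration are being held constant.

I notice instead that nothing prompts an early answer. A test that is mostly answered after a short-lived conflict has ended says little about that conflict, however much the ability to resolve it changes. With this timing, about 95% of saccades should begin over 150 ms after the cue, well past the peak of capture near 100 ms. I might see a modest gain, then, but it would probably owe much to fewer lapses or altered pacing. I could announce better reflex control while missing any real speeding of recovery.

Since the average entangles capture with lapses and timing, I need accuracy as a function of cue-to-saccade time. I'll have the spot's offset release the movement, insert 100 ms and a few 200 ms gaps before the cue, and save even the fastest guesses, collecting several thousand trials per animal at each age once performance is stable. The picture differs from lab to lab, so I'll check that our curves really begin at chance and dip. Then I'll compare capture and the time to reach 75%, reserving each age's plateau for the lapse estimate.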